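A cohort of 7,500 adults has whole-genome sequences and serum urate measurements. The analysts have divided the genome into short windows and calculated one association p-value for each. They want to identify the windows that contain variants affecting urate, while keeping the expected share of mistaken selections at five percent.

Chromosomes are inherited in segments, so a null window tested alone borrows signal from causal neighbors. A fair synthetic control, or knockoff, must borrow equally. Lost correlation plausibly explains why hidden Markov knockoffs, even with 50 states, can admit excess false discoveries among both common and rare variants.

We therefore model correlation directly. Cluster tightly linked variants, regress each dosage successively on neighbors outside its cluster and their existing knockoffs, and add permuted residuals to the predictions. Generate five sets jointly.

Give every version of a window the ancestry-adjusted score −log10(p), and define the margin as the highest score minus the median of the others. A fair null comparison gives knockoffs five chances to win against the original's one. Thus, if K knockoffs and R originals win by at least t, roughly K/5 real winners are false. Adding one for caution, select real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.05.

This derivation assumes fairness, so test generator and score together. Across hundreds of traits simulated on these genotypes, the noncausal share of selections should average at most 0.05, with empty selections contributing zero.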